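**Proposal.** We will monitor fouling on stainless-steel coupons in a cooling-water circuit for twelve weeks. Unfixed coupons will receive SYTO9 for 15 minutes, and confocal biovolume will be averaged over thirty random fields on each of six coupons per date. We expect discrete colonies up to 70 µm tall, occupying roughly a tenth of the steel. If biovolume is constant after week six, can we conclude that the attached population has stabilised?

**Review.** Most readers will worry about sampling such a patchy film, but thirty random fields on six coupons should deal with that.

My concern is that detection requires a chemical to pass through the outside of the thing being measured. Where passage is poor, the result understates what is there. Contact insecticides offer an example: one can appear inert on citrus psyllids without surfactant, probably because little crosses their waxy coating.

Here the colonies' own outer layers could exclude the stain, so continued fouling would look like stability.

On drinking-water PVC, similarly low and scattered clusters can stain as shells, probably from poor penetration, and biovolume can overlook four- to tenfold growth. For cooling-water steel this is only a suspicion, but it needs testing before you claim a plateau. Please inspect orthogonal sections through the largest colonies on every date. Sonicate half of each coupon for about three minutes, scrape and rinse it, and measure cell counts and intracellular ATP. Solid colonies with steady counts would support your conclusion. If colonies are hollow and counts and ATP rise, report continued growth.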